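A mouse's knees can glow on a PET scan although hardly any of the injected cells being tracked have reached them. Dying cells release their radioactive metal, which circulates and lodges in bone, so the scan exaggerates their migration.

Now picture enzyme genes enclosed in separate lipid bubbles, each copied only if its enzyme makes a needed nucleotide. Inactive genes get copied too, probably because nucleotide leaks from productive neighbours. In both cases, we trust a container that the signal's source can leave.

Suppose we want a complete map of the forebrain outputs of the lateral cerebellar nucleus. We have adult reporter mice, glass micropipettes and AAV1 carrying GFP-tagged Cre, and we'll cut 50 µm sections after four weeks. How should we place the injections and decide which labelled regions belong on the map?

Our container is the injection site, and our escaping metal or nucleotide is virus. Any outside neurons it infects will label their own targets, giving us too many connections. You couldn't guess the route from those examples: AAV1-Cre can reach parabrachial neurons from an apparently contained spot, probably along the superior cerebellar peduncle.

Loose metal can be cleared with a drug, but recombination is permanent. So inject small volumes dorsally, accepting some missed targets. Follow the peduncle forward and search the whole ipsilateral parabrachial nucleus for GFP rivalling the injection core. Reject brains with substantial infection, and list reuniens and amygdala as unresolved until independent tracing confirms them.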